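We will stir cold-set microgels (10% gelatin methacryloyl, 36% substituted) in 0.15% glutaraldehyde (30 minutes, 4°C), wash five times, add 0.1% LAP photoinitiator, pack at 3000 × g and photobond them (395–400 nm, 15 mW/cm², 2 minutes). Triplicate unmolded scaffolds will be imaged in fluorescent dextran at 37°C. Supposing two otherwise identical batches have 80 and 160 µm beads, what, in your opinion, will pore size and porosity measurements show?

Let's draw one bead and ask what each step does to it. The cold keeps its gelatin physically set while glutaraldehyde links free amines, which are plentiful at 36% substitution. Could that spoil the later bonding? Photobonding uses methacryloyl double bonds, which glutaraldehyde leaves essentially intact. Fixation does restrict the chains, so the joints may be weaker, but to change our pore measurements they would have to fail during unmolding or warming. Roughly 15 mM glutaraldehyde for half an hour in the cold should leave a hydrated, deformable surface, and an imaging specimen bears very little load.

Five washes remove most free aldehyde, and LAP readily diffuses into the beads. Fixation may yellow them and absorb some violet light, while dissolved oxygen consumes some radicals, but our 1.8 J/cm² should be adequate at ordinary scaffold thicknesses.

Next, the centrifuge presses the beads together, helping them bond but also flattening their contacts. Could it close the pores, or compact one batch more? Cold, fixed 10% beads are fairly firm, and equally stiff spheres under the same pressure deform by about the same fraction regardless of diameter. Warming to 37°C melts the gelatin helices, but the covalent network holds, and any swelling should be proportionally similar in both batches.

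Finally, dextran could enter the gel and inflate the apparent void space. That matters for small dextrans, but the usual high-molecular-weight tracer, around 2 MDa, stays mainly between the beads.

We should therefore get two intact scaffolds with essentially the same packing at different scales. The 160 µm beads should give pores roughly twice the equivalent diameter, or four times the cross-sectional area, with fewer pores per field. Porosity should be about the same in both, roughly 15–25% as an estimate, with the exact value depending on compaction.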